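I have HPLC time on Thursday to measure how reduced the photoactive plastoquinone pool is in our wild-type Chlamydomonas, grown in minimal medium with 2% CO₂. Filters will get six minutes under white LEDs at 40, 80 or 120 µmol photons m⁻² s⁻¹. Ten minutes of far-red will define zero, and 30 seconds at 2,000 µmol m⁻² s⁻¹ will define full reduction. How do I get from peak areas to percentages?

Plan for some samples to exceed your "full reduction" control. Expect that pulse to leave around half of all plastoquinone reduced, whereas minutes under your LEDs may give nearer two-thirds. Stored plastoquinone probably exchanges with the active pool over that time, though this remains an inference.

Grind each filter in dry-ice-cold ethyl acetate with its light still on. Split the extract, treat one half with 5 mM NaBH₄, and calculate F = untreated plastoquinol area/treated plastoquinol area. Make F your headline number, accompanied by both controls and the lighting details.

Check the far-red control (F_ox) with 20 µM DCMU, and the pulse (F_red) with 5 µM DBMIB added a minute ahead. Even a perfect match will not make the pulse an upper bound for six-minute samples.

Then compute 100 × (F − F_ox)/(F_red − F_ox), carrying through the uncertainty in both controls. Label it as an index and leave values over 100% as they are. Bring spare filters so that you can follow up high readings with a time course that includes total plastoquinone per cell.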